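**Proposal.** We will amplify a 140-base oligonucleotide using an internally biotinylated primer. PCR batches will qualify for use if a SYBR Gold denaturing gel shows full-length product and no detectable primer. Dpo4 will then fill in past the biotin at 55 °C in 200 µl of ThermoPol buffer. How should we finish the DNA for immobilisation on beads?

**Review.** Any finishing incubation would begin with a working enzyme still present, and samples held that way can drift from their intended form. Refrigerated respiratory syncytial virus likewise changes while waiting, as its fusion protein spontaneously refolds.

The corresponding danger here is that Dpo4 extends leftover primers at 37 °C into dimers that survive Exonuclease I. That requires an appreciable supply of primers, however, and your acceptance rule admits only batches in which they are undetectable. Direct digestion gives clean templates under those conditions.

Add 1 µl of Thermolabile Exonuclease I straight to the cooled 200 µl reaction, and incubate for 4 minutes at 37 °C. Keep it on ice until the block reaches 80 °C, heat for 1 minute, and column-purify with two washes.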